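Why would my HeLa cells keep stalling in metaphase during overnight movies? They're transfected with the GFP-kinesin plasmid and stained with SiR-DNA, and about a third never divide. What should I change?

My best bet is phototoxicity, made worse by SiR-DNA, which can cause DNA damage and mitotic problems during prolonged imaging. Drop the dye to 50 to 100 nM and omit verapamil if you use it. Image every five minutes with five to seven planes about 2 µm apart, using low power, 50 to 100 ms exposures and 2 × 2 binning. Blue light is particularly damaging, so capture GFP only every third time point if you can.

Kinesin overexpression is a close second, because excess motor can disturb the spindle and keep the checkpoint active. If the stalled cells are the brightest green ones, this becomes the favourite. Use a quarter to a half as much plasmid, change the medium four to six hours after transfection, and follow only dim cells.

The third possibility is the chamber, since cool or alkaline medium slows mitosis. Measure the temperature in a dummy dish, aiming for 37°C, supply humidified 5% CO2, and let everything equilibrate for an hour. Without CO2, use L-15 with serum.

You can separate these in one night with a multiwell dish containing untreated cells, dye only, plasmid only and both. In each well, film some fields with your current settings and others with transmitted light alone. Stalling only in fluorescence fields implicates light, while stalling under transmitted light in the dye or plasmid wells identifies that reagent. If untreated cells stall under transmitted light too, fix the chamber, then test for mycoplasma. Score about 50 mitoses per condition where possible. Healthy HeLa cells usually reach anaphase within about an hour of rounding up.

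Look closely at your existing movies too, because even one chromosome stranded near a pole can hold an apparent metaphase and would point towards the kinesin. If the problem persists, switch to an inducible or low-expressing stable line, and replace SiR-DNA with H2B-mCherry.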